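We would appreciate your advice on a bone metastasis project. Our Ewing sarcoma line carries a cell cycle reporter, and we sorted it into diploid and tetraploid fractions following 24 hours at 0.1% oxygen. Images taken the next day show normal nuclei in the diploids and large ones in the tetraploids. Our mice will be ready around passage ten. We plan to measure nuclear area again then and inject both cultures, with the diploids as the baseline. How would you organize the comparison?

Add a baseline that has never been hypoxic before you commit any animals. Your diploids look normal today, but after six to ten passages in normal oxygen their nuclei may resemble the tetraploids'. Unexposed diploids should stay as they are. With only your present cultures, you could get a size ratio near one and miss a substantial change in both.

1. Split one stock, expose half, and sort diploids and tetraploids from each half. Use your reporter to keep diploid G2/M cells out of the tetraploid G1 gate, and check purity.
2. Carry the four fractions and parental cells on the same schedule. Measure nuclei after sorting, at passages three, six and eight, and at injection.
3. At each point, calculate log2(area / reference median), taking the reference from that passage's unexposed diploids. Use unexposed parental cells if those are lost.
4. Pool the values to set common bins, with room for large nuclei in either exposed fraction. Report median ratios and the percentage beyond the reference's 95th percentile. Doubling volume without changing shape raises area about 1.6-fold.
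5. Verify that the reference holds steady. Should the exposed fractions converge, look back at the early measurements before blaming the sorter or concluding that tetraploids reverted.
6. Run DNA cytometry or chromosome counts on every fraction at the injection passage. Repeat independent sorts, since a few contaminating tetraploids could outgrow the diploids and imitate conversion.

If you want an exposed but still diploid group, sort closer to the injection date and verify those cells. Include unexposed tetraploids in the animal work and match passages, because bone metastasis may depend on hypoxic history and may fade with prolonged culture.

The evidence is thin for both the drift and the metastatic behavior, so let your own measurements guide you. Similar nuclear sizes would not prove that two cultures share a karyotype or will behave alike.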